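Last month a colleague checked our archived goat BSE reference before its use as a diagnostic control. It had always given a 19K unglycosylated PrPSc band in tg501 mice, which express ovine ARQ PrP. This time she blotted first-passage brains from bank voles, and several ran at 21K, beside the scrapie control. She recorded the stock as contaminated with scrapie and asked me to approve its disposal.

I would keep the stock. The recipient helps determine band size, and genuine BSE can give 21K in a sizeable share of voles. Uniform tg501 results cannot even predict another line with identical PrP.

She should compare aliquots of one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice, with BSE and scrapie references, typing each positive brain separately. For each line, multiply the fraction positive by a score for the mean survival of positives. The score is 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundred-day intervals, and 0.17 from day 600. Omit negatives lost before day 100.

Efficiency lower in VRQ mice than in both other lines supports BSE. Mostly diglycosylated PrPSc in bovine PrP mice and 19K in RIII mice strengthen that call. Conflicting results or poor transmission everywhere are inconclusive.

The evidence is thin and low titre can distort the profile, so her own references matter. The approach is untested on mixtures and cannot certify purity, but these voles do not establish contamination.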